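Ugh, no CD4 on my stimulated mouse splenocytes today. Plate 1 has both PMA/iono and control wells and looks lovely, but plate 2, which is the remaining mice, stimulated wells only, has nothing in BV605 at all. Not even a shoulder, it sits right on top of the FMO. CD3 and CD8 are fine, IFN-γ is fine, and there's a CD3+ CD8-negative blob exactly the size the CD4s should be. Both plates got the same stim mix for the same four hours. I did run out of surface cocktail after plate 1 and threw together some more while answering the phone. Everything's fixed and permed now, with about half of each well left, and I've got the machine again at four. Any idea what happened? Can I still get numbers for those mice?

You almost certainly left the CD4 BV605 out of the second cocktail. PMA can dim CD4, but plate 1 had the same stimulation and looks fine.

Restain the leftovers in perm buffer with your usual amount of CD4 antibody for 30 minutes, wash twice and run at four. RM4-5 and GK1.5 generally work after fixation. If you have spare fixed CD4 FMO cells, stain some alongside to check your clone. Gate plate 2 separately, since the brightness will differ, and save a little of each well.

If that fails, use CD3+ CD8-negative cells from the files you already have. That includes some γδ and other double-negative T cells, so check on plate 1 how closely it matches the true CD4 result, then gate every mouse that way and label it accordingly.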